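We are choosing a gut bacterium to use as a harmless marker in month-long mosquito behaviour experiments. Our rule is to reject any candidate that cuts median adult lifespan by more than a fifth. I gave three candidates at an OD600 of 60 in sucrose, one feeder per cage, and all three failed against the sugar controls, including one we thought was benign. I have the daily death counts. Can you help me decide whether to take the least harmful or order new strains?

Retest before doing either. Your candidates' hosts lacked clean water, while the controls got theirs from plain sucrose. That can shorten life by a week or more even with a mild strain, enough to fail your rule. Because the penalty differs among strains and is poorly characterised, no fixed correction will rescue your counts.

From one cohort, set up replicate cages for each candidate and the control, half with an additional sterile water feeder. Keep it clear of the sugar and refresh it daily. Change sugar feeders on a common timetable, without offering exposed cages clean sugar.

A marker must also persist, so plate roughly six guts per group from spare cages on selective medium at 24 to 48 hours. You want four or more positives, with negative controls. Recount late in the month.

Subtract each unwatered median from its watered counterpart, and model the strain-by-water interaction with cage and cohort included. Then apply your rule to watered candidates against watered controls. Choose one that passes and stays in the gut, and supply water during the behaviour work too.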